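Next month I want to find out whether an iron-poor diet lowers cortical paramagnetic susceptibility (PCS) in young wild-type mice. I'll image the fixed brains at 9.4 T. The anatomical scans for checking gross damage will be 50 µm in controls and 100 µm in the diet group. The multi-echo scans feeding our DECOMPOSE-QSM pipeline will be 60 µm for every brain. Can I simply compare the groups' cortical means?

PCS maps are computed from the magnitude and phase of the multi-echo scan, through unwrapping, background removal, inversion and decomposition. So the voxel size I need to think about is the one entering that chain.

I know that in fixed amyloid-model cortex at this field, downsampling and rerunning the chain pushes mean PCS up and diamagnetic magnitude down. If my groups entered it at different sizes, I would crop the finer k-space to match and reprocess before believing a difference.

But every multi-echo scan here will be 60 µm and go through one pipeline. The 50 and 100 µm images only tell me whether a brain is damaged, and they contribute nothing to the susceptibility values. Whether plaques or processing lie behind the shift, I have no mismatch to adjust for.

That leaves the ordinary job:

1. I'll fix, rinse and mount all brains the same way, and alternate the groups in the scanning order.
2. I'll screen the anatomical images for major tears, using the same rejection rule throughout.
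3. I'll collect the 60 µm data with the same echo times, orientation and sample temperature.
4. I'll run the whole pipeline with one set of parameters.
5. Blind to diet, I'll outline the cortex on the multi-echo magnitude images, avoiding prominent vessels and artifacts.
6. I'll calculate one mean PCS and one mean diamagnetic magnitude per mouse.
7. I'll plot the animals individually, compare the groups with Welch's t test, and give the difference with its confidence interval.

Lower PCS in the diet group would be consistent with less iron, although I would want a tissue assay before naming iron as the source. I'll book the scanner and compare the means directly, as planned.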